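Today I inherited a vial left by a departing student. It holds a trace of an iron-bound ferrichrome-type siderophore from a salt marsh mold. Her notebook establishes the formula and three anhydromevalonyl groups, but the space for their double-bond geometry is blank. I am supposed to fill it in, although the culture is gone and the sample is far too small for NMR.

Ordinarily I would fragment the complex as supplied, but cis and trans look alike while iron is bound. I will strip the metal with 8-hydroxyquinoline, check for a 52.91 Da drop, and fragment the protonated ligand instead. Prominent loss of internal hydroxyornithine (130.074 Da), with every acyl group retained, will tell me it is trans. Mostly stepwise acyl losses (112.052 Da each) will tell me it is cis. I must not mistake a weak loss of 130.063 Da, which is acyl plus water, for the trans marker. Chemical degradation should be unnecessary.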